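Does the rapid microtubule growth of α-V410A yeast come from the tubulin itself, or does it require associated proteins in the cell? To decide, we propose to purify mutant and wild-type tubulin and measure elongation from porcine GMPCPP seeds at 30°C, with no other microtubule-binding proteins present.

Pure V410A appears to give no dynamics on these seeds from about 0.1 to 1.5 µM. That is only anecdotal, so check with a dilution series spanning that range beside wild type, and measure it pure if it grows. Bare seeds would not show that cellular factors are needed for fast growth, because active tubulin can fail in this assay.

A rate exists only when a seed elongates, so failing that, give the mutant a partner. A 1:1 blend at total concentration C contains C/2 of wild type. If the mutant contributed nothing, the blend would behave like wild type at C/2. If it were equivalent to wild type, the blend would match wild type at C.

Choose C so that C/2 cannot sustain growth. Run the blend and wild type at 0.5, 0.7 and 0.9 µM. The wild-type cutoff near 0.5 µM is only loosely known, so also run wild type at 0.25, 0.35 and 0.45 µM.

Expect the blend to grow faster, with about double the slope of rate against concentration. If it does and the half controls stay bare, report blend rates and conclude that V410A speeds growth in mixed microtubules without associated proteins.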